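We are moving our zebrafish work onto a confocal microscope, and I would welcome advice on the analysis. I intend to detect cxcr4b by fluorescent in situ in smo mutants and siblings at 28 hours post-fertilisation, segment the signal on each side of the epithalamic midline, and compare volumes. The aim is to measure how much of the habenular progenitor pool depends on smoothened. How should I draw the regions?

Draw them on 36-hour embryos. At 28 hours your software would outline two patches, thought to be pineal projection neurons, that remain in smo mutants. Their volume could suggest an intact progenitor pool, although smo loss abolishes later habenular markers. Sharper optics will not help, because recognisable habenular labelling in wild types is then absent or amounts to a few cells on the left.

In the older embryos, segment each lateral habenular domain, exclude the pineal, and compare with siblings of the same stage. Then image brn3a at 48 hours to confirm any deficit.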